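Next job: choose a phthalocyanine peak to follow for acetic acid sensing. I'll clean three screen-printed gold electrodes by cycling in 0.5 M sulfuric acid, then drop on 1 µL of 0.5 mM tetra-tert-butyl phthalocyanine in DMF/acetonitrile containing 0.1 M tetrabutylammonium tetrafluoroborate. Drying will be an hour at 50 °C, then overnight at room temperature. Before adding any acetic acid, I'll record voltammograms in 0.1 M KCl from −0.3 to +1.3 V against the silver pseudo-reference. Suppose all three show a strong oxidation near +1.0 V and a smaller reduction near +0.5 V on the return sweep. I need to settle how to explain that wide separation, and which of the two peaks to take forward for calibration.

Let's start with what touches the electrode. Sulfuric acid cycling cleans the gold but can also roughen it. DMF/acetonitrile can soften the printed binder, and drying can leave an uneven, crystalline deposit. We apply 100 nmol of tetrabutylammonium salt with only 0.5 nmol of phthalocyanine, so the film is mostly salt, and leaching will open it up. We should expect electrolyte to reach the metal.

Now the KCl. Chloride complexes gold, allowing it to dissolve as chloroaurate, and it holds our silver reference near an Ag/AgCl potential. On that scale, we expect strong gold oxidation around +1.0 V, alongside some oxide formation, and reduction of those products roughly around +0.5 V. Some dissolved gold diffuses away, explaining the smaller return peak. All three electrodes would do this.

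Could the phthalocyanine dominate anyway? It may oxidize in this range, but our entire loading supplies only about 48 µC per electron transferred, and probably only part is accessible. The gold can supply far more. Slow film kinetics could widen a separation, but gold already explains both positions and the asymmetry.

So we most likely have gold dissolution and redeposition, with some oxide chemistry, and should calibrate neither peak. We run bare and solvent-plus-salt electrodes identically, expecting the same pair, and compare the integrated charge with 48 µC. Then we move to carbon, or to a chloride-free electrolyte with a stable reference and a limit below gold oxidation. We take forward only a peak that requires phthalocyanine and responds to acetic acid.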